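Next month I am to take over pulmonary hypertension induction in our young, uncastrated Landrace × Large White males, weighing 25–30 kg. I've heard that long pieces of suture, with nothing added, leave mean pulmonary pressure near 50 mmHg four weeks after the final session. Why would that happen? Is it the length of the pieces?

Silk itself causes the hypertension, forming plugs with fibrin that keep large arteries shut. Long pieces may catch where short ones slip through, but I can't credit length yet, because the total amount could explain the severity instead.

Either way, I have no reason to shorten them or add another insult. I'll deliver 15–30 size 0, 15 cm strands one by one per weekly session, going left, right, left and avoiding the right cranial lobe. I'll halt above 40, 45 and 50 mmHg in turn, or sooner if output drops, occlusion is complete or mean systemic pressure slips below 60 mmHg.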